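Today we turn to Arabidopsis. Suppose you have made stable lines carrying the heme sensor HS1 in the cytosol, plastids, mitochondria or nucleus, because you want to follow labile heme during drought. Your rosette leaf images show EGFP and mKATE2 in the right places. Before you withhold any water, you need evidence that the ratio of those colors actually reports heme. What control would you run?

Most of you would soak the leaves in hemin. Yet in Nicotiana benthamiana discs, hemin without surfactant can leave even a cytosolic sensor unmoved, probably because little gets inside. You could throw away a good line that way.

Let the cells do the work. Feed the precursor 5-aminolevulinic acid, or ALA, at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for a day in darkness. Give other leaves a day on 0, 125, 250 and 500 µM gabaculine, which blocks ALA synthesis. Use leaves of equal age, since young ones show more labile heme.

Now divide summed EGFP by summed mKATE2 in each region and compare with that line's mock. Heme quenches EGFP, so ALA should push the ratio down and gabaculine should push it up. Look in the cytosol, plastids and mitochondria, because the nucleus hardly reacts. Opposite shifts, plus a baseline independent of expression level, validate your sensor.

Experience across labs is mixed, and the hemin failure is not established for Arabidopsis. Test it yourselves with a hemin dish next to the ALA series.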